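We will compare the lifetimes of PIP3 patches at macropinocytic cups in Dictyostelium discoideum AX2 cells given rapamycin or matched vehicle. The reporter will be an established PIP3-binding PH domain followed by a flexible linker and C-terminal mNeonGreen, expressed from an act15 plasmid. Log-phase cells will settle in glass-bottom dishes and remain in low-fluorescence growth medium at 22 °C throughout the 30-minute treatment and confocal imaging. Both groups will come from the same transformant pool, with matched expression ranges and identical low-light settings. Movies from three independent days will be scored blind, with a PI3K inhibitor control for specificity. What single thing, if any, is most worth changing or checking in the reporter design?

The reporter must mark the appearance and disappearance of PIP3 in the same way in both groups. At expression, an act15 plasmid gives considerable variation between cells, and abundant PH domain can shield PIP3 or compete with its effectors. Using one transformant pool with matched expression ranges makes that burden comparable. Thirty minutes of rapamycin is also unlikely to change an existing protein pool much through reduced translation.

Once translated, some molecules may have immature fluorophores or be cleaved at the linker. Dark PH domain adds slightly to the shared binding burden, while free mNeonGreen adds diffuse background but cannot form PIP3 patches. mNeonGreen matures adequately at 22 °C and is monomeric, so artificial clustering is unlikely to prolong membrane residence. The flexible linker limits obstruction of an already established binding domain, and the construct contains no FKBP or FRB module through which rapamycin could relocate it directly.

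At the cup, PH domains generally exchange quickly relative to patches lasting tens of seconds or more. Some also bind PI(3,4)P2, which can extend the signal after closure, but this is a known property of whichever established probe is used and chiefly concerns the internalized vesicle. The inhibitor control tests that the cup signal depends on PI3K. After closure, the reporter remains on the cytosolic face and returns to the cytosol, so acidification of the lumen cannot quench it and falsely end a patch.

During imaging, bleaching or movement out of the focal plane could shorten apparent lifetimes. Low illumination and exchange with the cytosolic pool limit the former, while the latter is an ordinary tracking issue that another construct would not solve. Growth medium avoids a starvation response, and blind scoring over three days addresses observer bias and daily variation.

None of these presents an appreciable risk that the reporter will distort the comparison. The design needs no change or extra check, and the experiment can proceed as described.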